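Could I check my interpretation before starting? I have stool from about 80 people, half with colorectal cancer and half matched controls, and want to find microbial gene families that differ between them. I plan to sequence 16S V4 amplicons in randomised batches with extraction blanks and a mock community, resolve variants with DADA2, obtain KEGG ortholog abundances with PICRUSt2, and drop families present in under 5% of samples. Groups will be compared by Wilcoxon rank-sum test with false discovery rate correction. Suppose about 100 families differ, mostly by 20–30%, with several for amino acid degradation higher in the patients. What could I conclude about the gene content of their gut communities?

My first thought is about what actually gets measured. I would have counts of a roughly 250-base marker, and PICRUSt2 would multiply them by gene copy numbers estimated from related reference genomes. Every gene-family difference is therefore a taxonomic difference restated, with no gene observed directly.

Does that matter at this effect size? Organisms with identical V4 sequences can differ in a substantial share of their genes, as Escherichia coli strains do, and some gut lineages have no close reference. Predicted and sequenced profiles can still look alike overall, because housekeeping genes are common everywhere. But a 20–30% contrast is small. If a family's carriers make up 10% of the community, wrongly assigning it to a taxon that rises by two or three percentage points produces the whole effect. Errors of that size are quite plausible, and they won't cancel between groups when the disease changes which organisms are present. Conversely, replacement by a strain with the same V4 sequence would be invisible. The blanks, mock community and false discovery rate correction cannot check any of this.

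I also wonder how much independent evidence 100 families represent. A few shifting taxa would carry hundreds of predicted genes with them, so several amino acid degradation families could be one observation repeated. Enrichment is biologically plausible, since cancer-associated anaerobes such as Fusobacterium ferment amino acids, but the prediction would follow from their presence alone.

I would conclude that the communities differ in composition, in a way that predicts greater amino acid degradation capacity. I could not conclude that those 100 families really differ, or that the others don't, and I would expect direct sequencing to give a substantially different list. Since gene content is your question, I would use shotgun metagenomics on these extracts, or at least trace the main hits to their contributing taxa and measure those genes by quantitative PCR.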